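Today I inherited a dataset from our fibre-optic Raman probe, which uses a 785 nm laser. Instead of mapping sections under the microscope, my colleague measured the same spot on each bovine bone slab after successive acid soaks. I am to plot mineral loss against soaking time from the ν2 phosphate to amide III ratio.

I should fit 375–500 cm⁻¹ with four phosphate Gaussians and an organic one near 392 cm⁻¹, then sum just the phosphate areas. Changing the instrument does not remove the matrix shoulder at 380–410 cm⁻¹. It persists as mineral dissolves, so simple integration would understate the loss, while a baseline resting on it would eat into the phosphate. I'll anchor near 374 and 500 cm⁻¹, seed the phosphate peaks at 420, 430, 450 and 460 cm⁻¹ with restricted widths, and check that the probe's resolution allows a stable sum.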